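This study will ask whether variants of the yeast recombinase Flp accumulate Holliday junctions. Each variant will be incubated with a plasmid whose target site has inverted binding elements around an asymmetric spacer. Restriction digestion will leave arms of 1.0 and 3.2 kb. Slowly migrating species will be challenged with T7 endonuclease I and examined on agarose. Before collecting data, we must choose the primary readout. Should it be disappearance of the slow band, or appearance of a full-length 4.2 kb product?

The primary readout will be nuclease-dependent disappearance of the slow band, provided that linear DNA stays intact. This supports a branched junction whatever fragments result.

Requiring a 4.2 kb product could exclude real junctions. Those made at inverted repeats by hyperactive mutants of the telomere resolvase TelA can be cut mainly into single arms, and an asymmetric centre does not reliably prevent it there. Flp junctions may or may not behave that way, so the analysis will allow for both outcomes.

Every lane will be scored for single arms at 1.0 and 3.2 kb and for two-arm products at 2.0, 4.2 and 6.4 kb. Each slow species will be gel-purified after restriction digestion, since residual substrate also runs at 4.2 kb. Separate digests will start from 3 units of nuclease at 30 °C for 2 to 10 minutes and will be analysed on native gels.

Controls will comprise purified species without nuclease and unreacted linear substrate with nuclease. We will also check that each variant does not itself break the DNA at the site. Arm-length fragments in a control will suspend scoring until their origin is found.

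Pairing orientation will never be inferred from single arms. If it is needed, we will first test 3, 0.3 and 0.03 units at about 0.5, 2 and 10 minutes, and try gentler digestion if two-arm products precede single arms. Clear 2.0 and 6.4 kb bands with clean controls will be taken to show joining of like arms.

Where two-arm products dominate, we will apply the standard interpretation. Where controls are clean and single arms dominate before the slow species is used up, we will score the variant as forming junctions and assign orientation by an independent method.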